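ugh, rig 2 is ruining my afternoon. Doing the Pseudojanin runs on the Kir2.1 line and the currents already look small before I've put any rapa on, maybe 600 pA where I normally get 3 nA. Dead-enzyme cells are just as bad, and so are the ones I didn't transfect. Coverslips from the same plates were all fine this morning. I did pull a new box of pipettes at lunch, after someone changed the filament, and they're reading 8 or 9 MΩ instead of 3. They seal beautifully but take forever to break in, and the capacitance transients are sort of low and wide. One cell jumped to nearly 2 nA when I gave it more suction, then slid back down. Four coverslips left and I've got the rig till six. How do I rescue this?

It's almost certainly the new pipettes. Those narrow tips are giving you high access resistance, hence the low, wide transients and the current that jumped with suction, then fell as the membrane resealed.

Leave the coverslips in the incubator and spend twenty minutes on the puller. Run a ramp test if it has one, reset the heat for the new filament, then lower heat or velocity until you're back at 2 to 3 MΩ. On a two-stage puller, lower the second heat. If it won't cooperate, use leftover morning pipettes or borrow another puller.

Try one untransfected cell first. Aim for access below 10 MΩ and compensate 70 to 80%, since even 10 MΩ costs 30 mV at 3 nA. Sharp transients and normal currents mean you're back in business. If known good pipettes also read high, rechloride the wire and check the bath ground.

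Then use three coverslips for Pseudojanin and one for dead enzyme. Add rapa only after a minute of steady access and current, as you get one shot per coverslip. Keep a test pulse in every sweep, because resealing will look just like PIP2 depletion. Exclude this afternoon's high-access recordings, and leave the new settings on the puller for the next person.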